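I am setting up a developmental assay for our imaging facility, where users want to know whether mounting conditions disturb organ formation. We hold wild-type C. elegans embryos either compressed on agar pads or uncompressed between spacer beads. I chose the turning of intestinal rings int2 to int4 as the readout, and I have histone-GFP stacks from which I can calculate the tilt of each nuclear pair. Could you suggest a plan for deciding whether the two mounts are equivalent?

Change the readout to cell boundaries before comparing the mounts. Nuclei can take up dorsal and ventral positions while their cells stay left and right, so matching tilts could lead you to approve a mount that blocks rotation. The size of this error under compression is unknown. You can check it by scoring nuclei and membranes in the same embryos.

1. Use a strain with intestinal membranes in one colour and all cell membranes in another, for both mounts.
2. Begin recording before rotation starts at around 340 minutes, and take a confocal stack about every eight minutes. Note which cell of each pair starts on the right.
3. Score at about 395–440 minutes, before movement interferes. Confirm this window in uncompressed embryos and match the groups by stage.
4. Make transverse reslices, identifying the rings by counting between the four-cell int1 and the germ-cell-associated int5. List any second ring with three or four cells separately as an intercalation failure.
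5. Draw the midline through the ventral neurons and the hypodermis between the dorsal muscle quadrants. Do not use the coverslip as your reference.
6. Find both boundaries between the paired cells. This is the deciding measurement. Accept rotation only if both have advanced the same way around the gut, placing one cell dorsally and the other ventrally. Boundaries near the midline mean failure, and a single shifted edge or dorsal interdigitation does not qualify as rotation.
7. Record direction from the movie. The right cell should reach beneath the left dorsal muscles while the left cell crosses the ventral neurons, which is clockwise from the anterior.
8. Verify that your scoring finds almost universal int3 and int4 failure in unc-6 embryos.

Finally, compare the normal, reversed and unrotated fractions for each ring between mounts, with confidence intervals. Expect some incomplete rotation even under gentle conditions.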